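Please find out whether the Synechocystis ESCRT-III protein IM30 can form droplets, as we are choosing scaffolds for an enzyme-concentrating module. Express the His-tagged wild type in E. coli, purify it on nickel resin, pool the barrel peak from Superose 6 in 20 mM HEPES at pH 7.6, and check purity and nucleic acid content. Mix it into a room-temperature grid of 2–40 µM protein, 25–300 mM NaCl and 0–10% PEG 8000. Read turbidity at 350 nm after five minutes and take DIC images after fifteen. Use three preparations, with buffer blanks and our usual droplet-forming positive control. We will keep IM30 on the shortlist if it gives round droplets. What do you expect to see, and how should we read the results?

Before predicting anything, I should ask what every well has in common. All start from barrels, so if assembly ties up the flexible regions needed for condensation, the whole grid could fail for one reason. Barrels might equally provide useful multivalency, and principle alone cannot decide between these. Limited experimental evidence on IM30 suggests that crowded barrels tend to give cloudy, irregular aggregates, whereas disassembled protein can form droplets.

I will therefore add a disassembled arm, mixing 64 µM protein in 4 M urea with an equal volume of 2 M urea, 200 mM NaCl and 20% PEG 8000, both in our HEPES buffer. Light scattering and circular dichroism will check that the final 3 M urea breaks up barrels while sparing the folded core. I will judge droplets by DIC, since clumps also raise turbidity. Round droplets in this arm keep IM30 shortlisted as a scaffold needing disassembly, and clumps from barrels alone will not exclude it.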